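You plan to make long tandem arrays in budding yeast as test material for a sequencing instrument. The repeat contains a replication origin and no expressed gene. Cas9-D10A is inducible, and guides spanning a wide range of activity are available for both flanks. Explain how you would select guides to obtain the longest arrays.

Model answer: Toxic overexpression is the obvious worry, but the repeat makes no product. The real issue is an adjustable driving force, since output often falls beyond an intermediate setting. A magnetic mill can grind root more coarsely at top speed, possibly because its strokes are cut short.

Here nicking is the force and repeat gain the output. Selecting two strong guides could give unexpectedly short arrays or no expansion, perhaps because concurrent breaks disrupt repair.

Limited evidence instead supports one strong nick facing a moderate or weak one. I would measure solo expansion in the final construct, then test the strongest guide with an opposite partner of a third to half its rate, and with a nearly inactive one. After three days in triplicate, I would select by absolute gain per generation, because tiny solo rates inflate synergy ratios.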